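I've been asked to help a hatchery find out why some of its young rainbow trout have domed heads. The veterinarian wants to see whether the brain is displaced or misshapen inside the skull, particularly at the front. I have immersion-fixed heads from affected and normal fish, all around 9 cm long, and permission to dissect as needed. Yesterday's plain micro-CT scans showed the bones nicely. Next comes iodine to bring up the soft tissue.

What could make a healthy forebrain look abnormal? The lenses could. They draw in iodine heavily, harden the beam and can lay a shadow between the eyes, which I might mistake for damaged tissue. Yesterday's scans can't reassure me, since nothing was stained, and no overall calibration will lift a local shadow. I know of only thin evidence and no figure for the error, but nobody needs these eyes intact. Both lenses are coming out first, in both groups.

I'll keep each head wet, make a little cut where the cornea joins the sclera, clip the suspensory ligament and accommodatory muscle, and pick out the lens without pulling. I must leave the eye cups where they are, because tugging an optic nerve could move the brain whose position I'm judging. Happily, the skull can stay shut too. The nostrils, mouth, skin and severed neck will let stain in.

For the bath I'll use aqueous iodine at 1% plus potassium iodide at 2% (w/v), 50 mL per head, on a stirrer at room temperature, with a fresh lot each morning. I'm pencilling in four days, but that figure is for perfused fish, so a spare head goes first.

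Each morning I'll scan it, along with air and water, on unchanged settings, and turn grey values g into HU = 1000 × (g − g_water)/(g_water − g_air). After registering to the plain scan, I'll hunt for leftover streaks by the sockets. Then I'll run lines over the olfactory bulbs, telencephalon, cerebellum and medulla, dodging ventricles, and follow edge slope, mean brain-to-cavity difference and interquartile range. I can stop when the lagging region has crisp borders, good contrast and a range on its way down. A dim core would suggest waiting, though it might reflect myelination, and waiting risks overstaining the front.

The veterinarian also needs to know that unbuffered stain may narrow the brain by around a sixth. I'll tabulate 100 × (initial width − final width)/initial width by region, and I won't diagnose anything from brightness alone.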